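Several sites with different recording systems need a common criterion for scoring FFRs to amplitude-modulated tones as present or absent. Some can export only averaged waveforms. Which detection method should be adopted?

Adopt the spectral F-test, which compares power at the response frequency with mean power in neighboring bins. It needs only an averaged waveform, and amplifier gain cancels out. Phase-locking tests and Hotelling's T-squared require trials or subaverages.

- Standardize the stimulus, level, montage, accepted sweep count and analysis window, using whole cycles of every target without zero padding.
- Export each polarity separately, adding them for the envelope and subtracting for the carrier and sidebands (carrier ± modulation frequency).
- Accept the carrier or either sideband, since some healthy listeners show only a sideband. Exclude targets on any site's mains harmonics, and score the envelope separately.
- Use five noise bins per side, skipping mains harmonics and other response frequencies. Present at p < 0.05 means a power ratio above 3.49 (5.4 dB) for one target, 4.46 for two or 5.06 for three.
- Score absent only when no target passes and residual noise is below an agreed limit. Score noisier non-detections as inconclusive.

Run one script centrally, and have every site supply clamped-tube recordings to check for artifact.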